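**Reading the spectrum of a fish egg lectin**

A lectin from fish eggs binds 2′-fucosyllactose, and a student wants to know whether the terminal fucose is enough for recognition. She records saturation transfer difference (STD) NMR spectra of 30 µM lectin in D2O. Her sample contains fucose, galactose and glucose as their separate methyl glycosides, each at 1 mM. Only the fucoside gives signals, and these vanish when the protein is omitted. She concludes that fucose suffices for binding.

Her conclusion is sound. Signals confined to a terminal sugar become ambiguous when they come from an intact oligosaccharide. STD reports nonexchangeable protons within about 5 Å of protein protons, so an attached residue can make essential contacts through its hydroxyl groups while its resolved protons stay silent. In that case, the minimal ligand has to be established by comparing the parent glycan with a linkage isomer and the terminal sugar's methyl glycoside.

In this tube, however, the three sugars are separate molecules. The fucoside has no attached neighbour to help hold it in the site, and the protein-free control shows that its signals depend on the lectin. A linkage isomer is unnecessary for the question she asked.

She can process the data in the ordinary way. For each resolved proton, she calculates (Ioff − Ion)/Ioff from the off-resonance and on-resonance intensities and scales the largest value to 100%, listing overlapped protons as undetermined. She then reports that the fucoside is sufficient for detectable binding at 1 mM. Whether the whole trisaccharide binds more tightly is a separate question for an affinity measurement.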